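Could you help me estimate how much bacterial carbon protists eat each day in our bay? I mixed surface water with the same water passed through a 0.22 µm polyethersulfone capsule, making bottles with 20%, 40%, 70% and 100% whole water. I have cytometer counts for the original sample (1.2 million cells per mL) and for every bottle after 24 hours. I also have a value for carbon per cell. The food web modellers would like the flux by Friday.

Counts like yours come from bottles with two sources of bacteria: the whole water and the diluent. Fresh coastal filtrate from polyethersulfone typically retains 9-15% of the original prokaryotes, mostly tiny cells from a different mix of taxa. Scaling your original count by dilution alone would credit those cells to growth, steepen the grazing slope and exaggerate the flux.

1. Rebuild the starting counts as N₀ = N × [D + (1 − D) × f], where N is the original count, D is the whole-water fraction and passage f is 0.12. Your bottles began near 0.36, 0.57, 0.88 and 1.2 million cells per mL.
2. Calculate daily net growth as ln(final count/N₀). The most dilute bottle drops by about 0.4 per day.
3. Regress net growth on D, which still represents grazer abundance. Grazing is the negative of the slope.
4. Multiply grazing by mean undiluted abundance and carbon per cell.

Send the modellers a range using f = 0.09 and 0.15. That default rests on limited sampling, so next time count the filtrate and every mixture before incubating.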